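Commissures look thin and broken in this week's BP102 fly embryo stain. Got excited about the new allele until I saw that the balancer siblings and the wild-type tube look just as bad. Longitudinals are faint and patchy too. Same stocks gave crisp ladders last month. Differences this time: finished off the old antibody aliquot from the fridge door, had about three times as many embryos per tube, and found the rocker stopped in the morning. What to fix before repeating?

Fix the mixing and crowding first, since a deep, settled pile of embryos gets patchy antibody access. Go back to your usual load, around 20 to 30 µl of embryos in 500 µl, and use a reliable rocker, checking that they actually tumble. Use fresh BP102 too, because the fridge-door aliquot may have faded, and store it at the back.

On the existing slides, a mix of good and poor embryos points to mixing, while uniform faintness points to antibody.

Run one wild-type tube before spending more mutants. If it still looks poor, replace the secondary and fix new embryos with fresh formaldehyde. The allele remains untested, so score it only once its balancer siblings show crisp ladders.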